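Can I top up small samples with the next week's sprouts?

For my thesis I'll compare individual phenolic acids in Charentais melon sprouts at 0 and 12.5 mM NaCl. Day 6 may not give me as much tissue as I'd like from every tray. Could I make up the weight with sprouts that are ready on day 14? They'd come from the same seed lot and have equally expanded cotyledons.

Don't top up. Melon sprouts that reach that stage a week later differ severalfold in phenolic acids, so uneven additions could easily outweigh your mild salt effect. The two groups can respond differently to salt, too.

Sow more seed and treat days 6 and 14 as separate samples, each with its own count, weight and assay. That means double the extractions for a design not yet benchmarked against mixing, but it lets you compare like with like. Include cohort and its interaction with salt in your model, account for tray, and compare treatments within each cohort.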